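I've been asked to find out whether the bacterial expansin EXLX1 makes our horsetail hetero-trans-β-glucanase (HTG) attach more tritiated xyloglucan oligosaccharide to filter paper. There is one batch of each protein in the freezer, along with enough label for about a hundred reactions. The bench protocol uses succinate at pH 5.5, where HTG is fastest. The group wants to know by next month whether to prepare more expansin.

My first thought was six tubes at 5.5, half with expansin. But that is just where EXLX1's help can become undetectable. It tends to be greatest near 4.5 and moderate around 6–6.8, so those six tubes could persuade us to abandon a useful protein.

I'll spend the label on pH 4.5, 5.5, 6.0 and 6.8, each with 0.4 µg expansin or matched buffer. Triplicates make 24 tubes per paper type, plus inactivated-enzyme blanks, and I want both plain and alkali-pretreated paper. First I need to measure pH in larger mock mixtures, since the storage buffers will move it, and find an incubation that stays linear in all four conditions.

For each pH, I'll divide the blank-corrected rate with expansin by the rate without, and also subtract one from the other. A big ratio might represent very little extra product.

The expected pattern rests on limited work with unpurified proteins, so our batches may differ. Dose and specificity checks will go wherever my own scan shows a response.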